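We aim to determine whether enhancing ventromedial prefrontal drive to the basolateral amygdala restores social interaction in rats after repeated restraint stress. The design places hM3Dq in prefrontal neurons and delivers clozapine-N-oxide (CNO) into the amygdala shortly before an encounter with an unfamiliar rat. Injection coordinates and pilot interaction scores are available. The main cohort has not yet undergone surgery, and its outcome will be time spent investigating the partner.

**The cohort will depend on a demonstrated increase in transmission.** Excitation of cell bodies by hM3Dq does not guarantee facilitation at terminals. In slices of this pathway, we provisionally predict that CNO will lower evoked currents to about two-thirds of baseline. The mechanism is unknown, the evidence is scant, and laboratories report mixed effects, so we will check this in our own preparation.

**Recordings will come first.** Separate rats will receive channelrhodopsin with hM3Dq or channelrhodopsin alone. About six weeks later, we will prepare amygdala slices containing no prefrontal cell bodies. Submaximal excitatory currents of about 100 pA will be recorded at −70 mV in picrotoxin, using light pulses paired at 50 ms and repeated every 30 seconds. A stable five-minute baseline will precede 10 μM CNO. We will not accept c-Fos staining as validation, since it does not report release.

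**The analysis will allow for either direction.** Using the mean first response in the final five minutes, we will compute 100 × (CNO − baseline)/baseline. Tests will be two-sided, with cells nested within rats. The paired-pulse ratio will be the second amplitude over the first, and a higher ratio accompanying a smaller first response will suggest diminished release. Controls must show no drug effect on either measure. We will also compare predrug ratios between groups in case expression itself affects release.

**The result will determine the design.** A receptor-dependent increase will permit the infusion experiment, although slices cannot guarantee the effect in vivo. A decrease or an inconclusive result will lead us to consider optogenetic terminal stimulation or activation of retrogradely targeted cell bodies. Either would require separate validation and could engage collaterals.

**Behavior will be analyzed factorially.** We will cross receptor expression with CNO or vehicle and test their interaction on investigation time. Distance traveled will be analyzed alongside it, because a locomotor change could resemble altered sociability.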